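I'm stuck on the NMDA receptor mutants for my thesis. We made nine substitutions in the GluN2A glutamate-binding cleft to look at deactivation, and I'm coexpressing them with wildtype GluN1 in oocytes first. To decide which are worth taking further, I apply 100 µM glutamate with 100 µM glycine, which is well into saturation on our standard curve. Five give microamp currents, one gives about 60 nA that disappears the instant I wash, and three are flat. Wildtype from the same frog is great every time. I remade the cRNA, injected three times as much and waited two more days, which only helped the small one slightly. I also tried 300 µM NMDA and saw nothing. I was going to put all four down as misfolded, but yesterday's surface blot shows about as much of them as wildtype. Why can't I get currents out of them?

You're probably not applying enough glutamate. Although 100 µM saturates wildtype, cleft mutations can raise the EC50 a hundredfold to a thousandfold or more. The small current that vanishes instantly fits very fast unbinding, and normal surface expression argues against gross misfolding. NMDA uses the same site and is less potent, so 300 µM was no stronger a test.

Try 1, 3, 10 and 30 mM glutamate with 100 µM glycine, starting with the 60 nA mutant. Use pH-adjusted sodium glutamate in magnesium-free solution at about −60 mV, with sodium gluconate as a matched osmotic control. Run uninjected oocytes too, since these concentrations can produce small artifacts. If currents appear, collect full curves, including for your five good mutants, which may not be saturated either.

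Any that stay flat may have lost binding altogether, or may bind without opening. You could add the same substitution to a high open probability background to look for residual responses, but for now report them as surface-expressed with no detectable response up to 30 mM.

Don't drop these four, as they may have your largest deactivation effects. Whole-oocyte solution exchange is too slow to measure those, so you'll need fast application to outside-out patches, with glutamate matched to each mutant's EC50.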